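Inside the brain's ventricles lies a small tuft of tissue, the choroid plexus. The mouse line Ucp1-CreERT2, used to delete genes in brown fat, also acts in a few cells there, a site that tests of likely organs miss. A tool's specificity is known only for the places and conditions examined.

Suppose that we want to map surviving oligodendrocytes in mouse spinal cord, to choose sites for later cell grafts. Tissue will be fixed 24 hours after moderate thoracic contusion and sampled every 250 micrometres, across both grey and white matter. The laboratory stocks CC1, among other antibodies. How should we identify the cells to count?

Choosing CC1 alone would carry a single identifier into newly damaged tissue, where cells outside its original validation may share it. The unexamined place in the brown fat example becomes an unexamined condition here. Any extra labelled cells would be mapped as survivors, making a depleted site look well supplied. Surveying more healthy tissue would not help, because the survey must include the injury.

By 24 hours after contusion, nearby grey matter neurons can become CC1-positive, although the marker remains usable in sham grey matter and injured white matter. Map the two compartments separately. In grey matter, count only cells with both CC1 and the nuclear lineage marker SOX10. The size of the error is not established, so also stain for neuronal NeuN and compare its overlap with CC1 at matched levels in injured and sham cords.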